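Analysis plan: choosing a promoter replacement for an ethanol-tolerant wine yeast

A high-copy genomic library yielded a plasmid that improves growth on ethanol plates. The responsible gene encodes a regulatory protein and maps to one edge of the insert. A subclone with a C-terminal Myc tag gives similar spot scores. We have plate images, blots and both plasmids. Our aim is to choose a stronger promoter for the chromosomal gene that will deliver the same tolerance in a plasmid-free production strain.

Promoter replacement supplies more normal protein, so we will first establish that normal protein helps. A gene cut short at the insert's edge gains vector-encoded residues, and Myc could imitate their effect. Both existing plasmids might therefore work while every new promoter fails.

We will sequence both junctions and translate through to the first stop. We will then compare the complete, untagged gene, with native flanks in the same vector, against both plasmids and empty vector on shared ethanol plates. Promoter selection will proceed only if it gives comparable tolerance. Otherwise, we will pursue the altered allele.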